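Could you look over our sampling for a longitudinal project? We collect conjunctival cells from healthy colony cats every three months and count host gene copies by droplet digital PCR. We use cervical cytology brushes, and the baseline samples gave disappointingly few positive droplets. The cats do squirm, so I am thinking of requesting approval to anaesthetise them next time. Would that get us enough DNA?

What stands out is the cervical brush in such a small conjunctival sac. Even with cats anaesthetised, expect a small, soft flocked swab to recover roughly fivefold more host DNA. Bristles detach cells, but yield also requires good contact, retention and release during extraction. Change the device before requesting anaesthesia. Since few models have been evaluated, randomise swab and brush between each cat's eyes, extract identically and take the geometric mean of the within-cat swab-to-brush copy ratios. If the swab wins, repeat your baseline and use it throughout.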